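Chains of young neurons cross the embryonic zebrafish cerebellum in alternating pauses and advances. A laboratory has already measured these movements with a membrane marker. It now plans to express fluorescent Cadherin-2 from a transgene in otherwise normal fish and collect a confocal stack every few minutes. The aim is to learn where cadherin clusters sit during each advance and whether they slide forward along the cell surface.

Each image records added protein in a cell that already has its own cadherin. To describe normal migration, that protein must follow the native cadherin without interfering with it.

It can interfere through two connections. The ectodomain binds neighboring cells, and the tail binds catenins. A full-length fusion adds both and can halt migration. Removing only adhesion leaves the architecture of a dominant negative, whose tail probably draws catenins away from working cadherin. Cells can then remain polarized yet never depart. Both connections must therefore go, leaving sideways association to position the label.

1. Retain the signal peptide, prodomain and EC1.
2. Delete EC2–EC4, aiming to prevent binding between cells while preserving weak pairing within one membrane.
3. Retain EC5, the transmembrane segment and the few charged residues following it.
4. Put mCherry in place of the remaining tail.

Induce expression by heat shock near migration onset. A constitutive promoter needs its own tolerance check.

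The argument makes two assumptions that need testing. The first is harmlessness, so compare departure, chain formation, speed and direction between the brightest cells and unlabeled neighbors, with a dominant negative as the disruption control. The second is association, so confirm colocalization and co-immunoprecipitation with full-length cadherin carrying another tag.

Golgi and vesicles also fluoresce, so identify surface clusters with a membrane counterstain. Because expression varies, split each cell into front, middle and rear thirds and calculate share = fluorescence in that third / whole-cell fluorescence. Keep resting and elongating phases separate, since pooling blurs the forward shift.

A shift alone does not prove sliding. Substitute a photoconvertible protein, convert a small patch and follow it through one step, roughly 45–60 minutes.

Support for this design is thin, and the tail's risk is inferred from the dominant negative. For quantitative native distributions, tag the endogenous gene.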